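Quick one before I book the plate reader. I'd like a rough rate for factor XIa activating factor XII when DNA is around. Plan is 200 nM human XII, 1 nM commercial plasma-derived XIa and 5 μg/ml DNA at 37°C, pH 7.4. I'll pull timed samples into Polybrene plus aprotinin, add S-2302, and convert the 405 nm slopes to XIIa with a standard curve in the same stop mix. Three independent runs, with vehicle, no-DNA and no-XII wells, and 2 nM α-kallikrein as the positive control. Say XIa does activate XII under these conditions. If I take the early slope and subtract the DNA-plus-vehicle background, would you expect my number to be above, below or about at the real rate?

About at the real rate, and certainly close enough for a rough number.

The DNA-plus-vehicle wells account for autoactivation and any XIIa already in your XII. Polybrene shuts down the DNA-dependent reaction, and aprotinin suppresses XIa and kallikrein while largely sparing XIIa, so the S-2302 signal should report what had formed when you sampled. The no-XII wells will show any residual cleavage of the substrate by XIa, and making the standards in stop mix covers its effect on the readout.

With plasma-derived XIa, I did wonder about kallikrein carryover, since XI and prekallikrein tend to purify together and that would push your number up. But even a generous 1% contamination is only 10 pM in your reaction. Kallikrein would have to be roughly a hundred times better than XIa at activating XII to contribute equally, and if it were ten times better it would add only about 10%. Your positive control also gives you the scale, because 10 pM would produce about one two-hundredth of the initial rate seen with 2 nM. Given that XIa does activate XII here, a trace like that is unlikely to move a rough estimate.

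Taking the early slope is right, since newly formed XIIa can activate more XII on the DNA as it accumulates. Use the linear stretch below roughly 10% conversion, or about 20 nM XIIa, where both that feedback and substrate depletion are limited. Convert each sample to XIIa, correct for the dilution into stop mix, and subtract the background slope from the slope with XIa. Report the result as nM XIIa per minute per nM XIa at 200 nM XII and 5 μg/ml DNA, with the no-DNA rate alongside it.

Go ahead and book the reader.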